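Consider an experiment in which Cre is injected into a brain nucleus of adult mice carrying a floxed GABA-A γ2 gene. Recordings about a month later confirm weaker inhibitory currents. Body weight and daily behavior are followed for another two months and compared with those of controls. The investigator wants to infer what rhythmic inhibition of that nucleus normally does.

These data arise from a nucleus whose output is roughly N × r, the number of living neurons times their mean activity. Recordings sample only survivors, so they cannot reveal N. Sustained disinhibition can raise r at four weeks yet reduce N by eight to twelve, producing a lesion. Evidence is limited to one nucleus, so check yours with reporter-independent neuron counts and cleaved caspase-3 staining through the endpoint. Isolating rhythm requires preserving both N and inhibition. Therefore, replace γ2 in adults with a constantly expressed copy, and verify steady inhibition and survival.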